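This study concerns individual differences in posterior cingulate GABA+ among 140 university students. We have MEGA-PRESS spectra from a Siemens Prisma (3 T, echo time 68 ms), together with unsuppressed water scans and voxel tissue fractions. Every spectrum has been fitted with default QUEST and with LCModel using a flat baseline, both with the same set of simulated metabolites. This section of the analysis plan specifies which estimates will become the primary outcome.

We will adopt the fit whose GABA component stays clear of 3.2 ppm on group-mean plots, even if it leaves obvious residual peaks. Our basis omits macromolecules, so GABA may broaden to absorb them along with an unrelated 3.2 ppm signal. That flattens the residual while blurring differences between students.

As confirmation, we will calculate Spearman correlations between grey matter fraction and water-referenced GABA+, without tissue correction or bivariate outliers, and bootstrap the difference between fits. Grey matter holds more GABA, so a clearly weaker correlation counts against a fit, although it tests accuracy only indirectly.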